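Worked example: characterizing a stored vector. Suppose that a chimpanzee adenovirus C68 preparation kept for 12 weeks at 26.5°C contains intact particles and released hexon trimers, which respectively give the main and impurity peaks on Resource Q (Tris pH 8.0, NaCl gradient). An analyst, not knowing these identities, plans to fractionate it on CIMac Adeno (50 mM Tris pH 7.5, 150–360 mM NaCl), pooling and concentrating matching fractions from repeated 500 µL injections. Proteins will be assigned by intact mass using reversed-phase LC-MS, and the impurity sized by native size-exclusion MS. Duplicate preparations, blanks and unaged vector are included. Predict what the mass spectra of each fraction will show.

I first need to know whether the collected fractions will represent the analytical peaks. The column and pH both change, so retention will move, and pooling could introduce some overlap. But both methods are anion exchange in similar buffers, and a whole capsid presents a very different binding surface from a single trimer. Misidentification would require extensive mixing or an unnoticed swap in elution order. I think both unlikely, and reinjecting each pool on Resource Q would establish the correspondence directly. Slight carryover would only add weak virion protein signals to a fraction dominated by hexon.

Then I consider what each measurement does to the assemblies. Acid and organic solvent in reversed-phase LC dissociate particles and should also separate hexon into monomers, so that method cannot reveal the original oligomeric state. Could concentration or native analysis destroy the trimer too? Hexon subunits are extensively intertwined and the trimer is very stable, so I expect it to survive, while size exclusion into a volatile buffer removes the Tris and salt. Some handling loss would reduce signal without changing the assignment.

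For the main fraction, I therefore predict a set of virion proteins: abundant hexon monomer at roughly 105 kDa, together with mature core and minor capsid proteins such as VII, V, VI, VIII, IX and IIIa, penton base and small cleavage products. Low-copy components, including fibre, may be weak or missed.

The impurity should give essentially just hexon, at the same monomer mass, by reversed-phase LC-MS. Native size-exclusion MS should show a narrow charge envelope at high m/z corresponding to roughly 315 kDa, identifying the trimer. Unaged vector should show much the same particle proteins with far less free hexon. Any storage deamidation adds only about 1 Da per site, too little to assign reliably from intact hexon mass.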